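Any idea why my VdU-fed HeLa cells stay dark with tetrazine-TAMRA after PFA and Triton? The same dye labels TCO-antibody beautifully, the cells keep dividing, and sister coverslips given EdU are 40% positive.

Most likely your dye can't reach the VdU. The vinyl group is poorly accessible to conventional tetrazine dyes in double-stranded DNA, and PFA and Triton leave the duplex intact. Either denature the DNA or switch to the acridine orange tetrazine AO-6MT, which intercalates and so reacts far faster in intact DNA.

To keep your TAMRA dye, permeabilize, treat with 2 M HCl for 30 minutes at room temperature, neutralize in 0.1 M borate at pH 8.5 for 10 minutes, and wash well in PBS before adding dye.

The next suspect is reaction time. VdU reacts orders of magnitude more slowly than TCO, so conditions that label your antibody can fall well short. Start with 5 µM tetrazine-TAMRA for four hours at 37°C, extending to overnight if needed. Low incorporation comes third, since EdU confirms replication but doesn't show how much VdU got in. Feeding about 30 µM for 16 hours should cover that.

To separate these in one run, give that long feed and compare acid with no acid at both your current and the longer staining time, with matching no-VdU controls. If everything lights up, your original pulse was insufficient. If everything stays dark, try fresh VdU.

Should acid damage your other stains, use fresh 50 µM AO-6MT in PBS for four hours at 37°C, leaving the green channel free for it. You can also titrate DNase I with your current dye, though it may take some optimizing. Unless you need a second label or have to avoid copper, your working EdU protocol is the easiest fallback.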